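A brain imager would naturally assume that activity rising with an option's value encodes that value. But confidence rises with value too, and tracks the same prefrontal activity. Leave it out of the regression, and value can collect its share. In general, omitting a contribution fixes it at zero and hands its effect to another term.

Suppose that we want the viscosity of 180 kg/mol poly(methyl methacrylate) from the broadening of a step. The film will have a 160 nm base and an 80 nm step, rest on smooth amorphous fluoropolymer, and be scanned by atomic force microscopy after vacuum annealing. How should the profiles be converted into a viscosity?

Two processes can produce this one signal, and a model containing only one will exaggerate it. Internal flow corresponds to value, and sliding along the substrate to confidence. Ignoring any sliding would make the melt seem too fluid.

For polystyrene on this coating, the slip length levels off near 300–350 nm above roughly 100 kg/mol. Monomer size times monomers between entanglements sets that scale, and tens of nanometres describes only short chains. Similar slip here would lower the apparent viscosity about sixfold, although for another polymer this is only a suspicion.

Confidence can be rated separately, whereas a profile blends both motions. Therefore anneal an identical film on bare silicon alongside, and fit it without slip to obtain surface tension over viscosity. Calculate viscosity from that and the known surface tension. Then fix the ratio and fit only slip on the coating, checking that two thicknesses agree.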